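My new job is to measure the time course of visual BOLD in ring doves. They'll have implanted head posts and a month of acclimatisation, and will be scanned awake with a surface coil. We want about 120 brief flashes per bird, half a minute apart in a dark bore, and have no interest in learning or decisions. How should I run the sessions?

What strikes me is how little the experiment asks of the animal. A subject that feels safe and has nothing to wait for tends to drift off, and stimuli delivered then probably evoke less. A month of acclimatisation supplies the safety, and the dark intervals supply the tedium. I could end up fitting a curve to a diluted response and calling it typical of waking doves.

Habituated pigeons do doze like this, and in practice a drink with each light keeps them engaged without any task. In doves it's only a suspicion, so I'll pilot sessions with and without water under an infrared eye camera. If I'm right, the eyes should stay open longer with water.

The pigeon recipe is overnight water withdrawal, then about 0.2 ml offered for 1 s within each 2 s light, and free access afterward. Doves are smaller, so I'll agree a smaller sip and a safe restriction with the vet and ethics committee. Drinking barely shifts a rigidly fixed pigeon's head, and I'll verify that for our posts. To deal with reward activity, I'll log the free lower jaw, take the signal from the entopallium, and label the curve as light plus water.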